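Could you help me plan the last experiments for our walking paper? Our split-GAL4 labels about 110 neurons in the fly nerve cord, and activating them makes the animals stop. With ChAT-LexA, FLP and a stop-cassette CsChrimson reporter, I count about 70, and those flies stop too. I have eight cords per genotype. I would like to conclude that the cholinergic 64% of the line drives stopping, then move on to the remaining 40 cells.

Both numbers require the 70 to lie within the 110, which you have not yet shown. With its different genotype and reporter, the intersection may label many outside cells, and those could contribute to stopping.

Give priority to ChAT in situ hybridisation in the parent genotype, since the antibody labels cell bodies poorly. Double-positive cells divided by all reporter-positive cells gives your fraction for each cord.

Alongside that, count the parent and the cholinergic, GABAergic and glutamatergic intersections under matched conditions, and sum the three. Such sums can approach twice the parent, although it is unclear how commonly. An excess beyond counting error means overlap, outside cells or both, while a match could hide offsetting errors. Stain the intersections for GABA to assess purity and overlap. Compare positions, projections and brightness, and check for leak in flies lacking FLP or one hemidriver.

For now, report each count with its genotype, spread and sample size. Omit the 64% and the 40, and attribute stopping to "neurons labelled by the ChAT-LexA intersection".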